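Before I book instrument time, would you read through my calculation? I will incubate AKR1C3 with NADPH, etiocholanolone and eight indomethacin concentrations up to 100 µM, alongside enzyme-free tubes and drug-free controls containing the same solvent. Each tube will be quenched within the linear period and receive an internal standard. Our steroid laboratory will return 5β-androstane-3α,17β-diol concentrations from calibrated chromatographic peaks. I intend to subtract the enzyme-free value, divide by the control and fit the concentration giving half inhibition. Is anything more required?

Your calculation suits the data you will receive. This combination of enzyme, steroid and drug does cause trouble when activity is inferred from falling NADPH fluorescence in a plate reader. Some wells without enzyme then lose signal more quickly than wells with it, especially toward the top of the indomethacin range, and the corrected rates give no half-inhibitory concentration.

Your numbers, however, will be amounts of the reaction product, separated on a column. No fluorescence slope enters them, so whatever drives that fading cannot enter your subtraction as an apparent rate. You already have the blanks that a product assay needs, your controls match the solvent, and stopping within the linear period makes product proportional to rate.

For each tube, calculate percent activity as 100 × (P − B)/(C − B). Here P is the product concentration with indomethacin, B is the enzyme-free value and C is the drug-free control. Fit a sigmoidal curve against log indomethacin concentration, and report the half-inhibitory value together with the etiocholanolone concentration used. Book the instrument and run the experiment as written.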